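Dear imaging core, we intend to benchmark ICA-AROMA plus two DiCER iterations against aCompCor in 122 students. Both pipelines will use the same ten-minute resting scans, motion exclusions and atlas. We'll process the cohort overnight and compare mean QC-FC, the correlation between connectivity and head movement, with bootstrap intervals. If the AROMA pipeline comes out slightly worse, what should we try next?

Most people would first suspect that one pipeline had been given more restless participants, but your shared scans and exclusions rule that out.

We would look at the fact that the verdict comes from a single execution of a procedure involving chance. Resampling its output leaves the original roll of the dice in place, so a narrow defeat looks more decisive than it is. Chemists ranking weak binding by NMR have a comparable difficulty. Different protons in one molecule can support opposite rankings, for reasons still unclear, and following just one hides the conflict.

Your single probe is the set of ICA decompositions made that night. An unlucky set could lead you to discard a good pipeline. If you changed a setting and started over, you might equally credit the change for a luckier set.

AROMA's random variation does not cancel across a cohort, and DiCER compounds it. With numbers like yours, reruns alone can move mean QC-FC by something like 0.1. Before adjusting anything, therefore, repeat the unchanged pipeline about ten times from ICA onward. Record different seeds, verify that the components differ, and estimate tissue signals and DiCER regressors afresh. Score each repetition, then report the mean and range. One aCompCor run is enough, and if its score sits inside that range, report that the ordering depends on the run.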